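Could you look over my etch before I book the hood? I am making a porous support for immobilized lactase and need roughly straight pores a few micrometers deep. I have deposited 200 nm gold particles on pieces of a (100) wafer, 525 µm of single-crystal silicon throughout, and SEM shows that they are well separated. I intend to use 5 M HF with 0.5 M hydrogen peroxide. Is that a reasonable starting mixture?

The path a gold particle cuts depends on whether it has silicon beneath it to keep etching. When only 12–18 nm of silicon lies on oxide, large particles can run sideways and cut slits even in an HF-rich bath, probably because the oxide stops their descent while oxidant remains plentiful. Those films need peroxide near 20 mM with concentrated HF.

Your pieces are silicon for the full 525 µm, and your pores will end a few micrometers down, so the particles will meet no such barrier. Use the ordinary bulk criterion, which asks for a molar ratio ρ = [HF]/([HF] + [H2O2]) above about 0.7. Yours is 5/5.5, or 0.91, so go ahead with the mixture as planned.

Prepare it fresh and follow your full HF procedure, since skin exposure can be fatal. Etch a few pieces for different times, then rinse, dry and cleave them. Check depth and straightness in SEM cross sections, and choose the time that gives the depth your support needs.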